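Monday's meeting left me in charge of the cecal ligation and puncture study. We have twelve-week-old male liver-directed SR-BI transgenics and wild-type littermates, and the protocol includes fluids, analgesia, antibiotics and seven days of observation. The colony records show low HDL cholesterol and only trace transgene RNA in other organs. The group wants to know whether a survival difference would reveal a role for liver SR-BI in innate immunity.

Trace expression does not clear the adrenals. They rely on HDL, so these mice could enter surgery with almost no cortical lipid and then make too little corticosterone. Evidence across lines is sparse, so I will stain unoperated glands with Oil Red O and compare the genotypes' corticosterone at 24 hours.

I am booking four survival arms, with methylprednisolone plus fludrocortisone or vehicle for each genotype. Rescue means that treated transgenics do better than vehicle transgenics. A vanishing genotype gap might only mean that I harmed the wild-types. Any immune claim must wait for those comparisons.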